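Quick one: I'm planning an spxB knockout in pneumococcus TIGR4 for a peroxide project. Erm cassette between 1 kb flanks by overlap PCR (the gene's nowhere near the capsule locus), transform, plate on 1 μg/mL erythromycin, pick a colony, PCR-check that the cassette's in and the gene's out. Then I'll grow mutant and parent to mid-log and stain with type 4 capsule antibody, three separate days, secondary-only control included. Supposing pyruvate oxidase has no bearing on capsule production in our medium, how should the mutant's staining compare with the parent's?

The antibody reports type 4 polysaccharide on the cell surface, so with pyruvate oxidase assumed irrelevant, a difference would need some other route from your construction to the capsule. The cassette doesn't offer an obvious one. Recombination is directed by the 1 kb flanks around spxB, so any errors from the overlap PCR will land in that neighbourhood, as will any polar effect on transcription. Neither reaches the capsule locus.

Since you're picking a single colony, I did wonder whether it could happen to carry a spontaneous capsule mutation. Your PCR wouldn't detect that, and staining on three days would simply measure the same defective clone three times. But for this to be likely, capsule mutants would have to be common in your starting culture or strongly enriched by the procedure. Spontaneous inactivation of a locus that size is rare, at a rough estimate well under one cell in a thousand in a normally encapsulated stock. Unencapsulated cells can transform more readily, but encapsulated TIGR4 is transformable too, and even a tenfold advantage would leave them a small minority. Erythromycin selects for the cassette, and one round of transformation and plating gives a capsule variant little opportunity to take over. It's a possibility to revisit if you see an unexpected defect, but it doesn't change the prediction.

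Harvesting both strains at mid-log keeps growth phase comparable, and the secondary-only control will show you where background sits. Some variation in absolute brightness between days is normal, so compare each mutant sample with the parent stained alongside it.

You should see essentially the same staining in mutant and parent, with both clearly above the secondary-only control, largely overlapping intensity distributions, and no consistent difference across the three days.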